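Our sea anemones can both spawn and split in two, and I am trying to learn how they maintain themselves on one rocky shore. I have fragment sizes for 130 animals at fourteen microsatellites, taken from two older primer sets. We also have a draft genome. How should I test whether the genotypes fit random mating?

Most people would calculate the association index r̄d across all fourteen markers. However, differently named markers can cover the same DNA. They are then inherited together but permuted separately, which falsely suggests clonality even after duplicate genotypes are removed.

Align your primers to the draft first, and group nested, overlapping or adjacent products, remembering that separate contigs may still be linked. Keep the most reliably scored marker in each group. Only then redefine genotypes, clone-correct and run poppr's `ia` with 999 permutations. Substituting the omitted partners should leave your conclusion unchanged.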